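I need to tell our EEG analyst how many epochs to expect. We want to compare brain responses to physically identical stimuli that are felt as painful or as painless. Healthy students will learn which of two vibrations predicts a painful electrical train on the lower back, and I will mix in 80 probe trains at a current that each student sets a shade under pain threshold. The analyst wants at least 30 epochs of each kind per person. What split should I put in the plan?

My first thought is 40 each, with a few extra painless ones. But that assumes the setting holds once the task starts. In this paradigm, trains that people set just under threshold get called painful roughly three quarters of the time. So I should expect about 60 painful epochs and 20 painless ones, before artifact rejection. That misses the analyst's minimum.

I can't count on recalibration or a modest margin, since the excess appears even with recalibration between blocks and a five-pulse train trimmed to three. Losing control of the stimulus might be responsible, or the surrounding trials might be. I don't need to know which to plan this.

What I need is a pilot of the actual task, with computer-delivered probes among both kinds of conditioning trial. I'll count painful reports after each recalibration, looking for about half across cues. If there are far more, I'll try two pulses and pilot again, since that may not be enough.

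I'll tell the analyst 60 and 20 for now, and hold recruitment until a pilot gives enough of both.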